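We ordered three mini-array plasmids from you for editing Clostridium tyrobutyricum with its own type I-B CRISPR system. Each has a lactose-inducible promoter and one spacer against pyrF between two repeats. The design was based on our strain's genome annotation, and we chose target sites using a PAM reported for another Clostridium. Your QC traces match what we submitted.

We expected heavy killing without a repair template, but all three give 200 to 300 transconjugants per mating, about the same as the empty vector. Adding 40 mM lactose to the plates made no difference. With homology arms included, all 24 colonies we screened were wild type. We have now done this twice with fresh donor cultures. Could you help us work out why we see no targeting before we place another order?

The likeliest cause is that your strain does not recognize the borrowed PAM. Without cutting, nothing selects for recombinants, which also explains the 24 wild-type colonies. I would check these possibilities in order:

1. The PAM is wrong or misplaced. Preferences differ among clostridia, and the motif must sit immediately 5' of the protospacer on the strand matching the spacer. Compare your sites with the PAMs validated for C. tyrobutyricum, TCA and TCG, and choose new targets if they differ.

2. The mini-array is not processed. Annotations can reverse arrays or misplace repeat boundaries, and our QC only confirms the submitted design. Align the native repeats, confirm that they belong to the I-B system, and orient them from the leader. Expect repeats of about 30 nt and spacers of roughly 34 to 38 nt. Compare the native spacers too, especially if the arrays are short. A block shared at one end probably belongs to the repeat, so your plasmids would carry truncated repeats. Restore it in any redesign, and leave it out of the test protospacer below, where it could displace the PAM.

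3. The array or cas genes are poorly expressed. Check that the cas operon is intact and test both by RT-qPCR. Glucose may repress lactose induction, so try lactose as the main sugar if growth allows, or change the promoter.

The most informative experiment is a plasmid interference assay, which bypasses your mini-array. Using annealed oligos, clone a protospacer matching a leader-proximal native spacer into the empty vector. Make versions with your current PAM, a published C. tyrobutyricum PAM, and the adjoining repeat bases as a nontargeted control, then conjugate each in triplicate. A good PAM should reduce transconjugants roughly 100-fold or more.

If only the published PAM works, redesign the spacers. If yours also works, fix the array or its promoter. If neither works, try another native spacer and check cas expression before screening a randomized PAM library. Inducible Cas9 or Cas12a is the fallback if the native system is inactive.

Hold the order until you have that result. Once you see killing, add homology arms of about 1 kb and supplement with uracil so that pyrF mutants can grow.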